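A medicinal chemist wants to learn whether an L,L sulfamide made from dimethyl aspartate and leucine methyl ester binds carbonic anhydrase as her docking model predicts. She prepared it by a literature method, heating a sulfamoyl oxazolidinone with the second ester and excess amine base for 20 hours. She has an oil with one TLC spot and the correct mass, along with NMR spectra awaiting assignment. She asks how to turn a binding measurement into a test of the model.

**What must she establish first?** She needs the diastereomer ratio, because hot base may scramble both centres without changing the mass. Binding would then describe a mixture.

**How can she tell?** She should anticipate paired carbon signals, possibly similar in height, and integrate resolved NH signals. Evidence is sparse, so every batch needs measuring.

**How should she remake a mixed sample?** She should heat one ester hydrochloride with sulfuryl chloride without base, isolate the crude sulfamoyl chloride, and add its partner in ice-cold dichloromethane. Triethylamine goes in last, followed by only 30 minutes at room temperature.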